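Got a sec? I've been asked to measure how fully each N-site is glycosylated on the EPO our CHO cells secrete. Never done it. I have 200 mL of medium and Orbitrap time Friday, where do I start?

Start by measuring your EPO titre by ELISA or western, and order PNGase F, Glu-C, oxygen-18 water (97% or better) and capture resin today. PNGase F converts each occupied Asn to Asp, adding 2.988 Da in labelled water, while empty sites stay unchanged. Human EPO has three sites: Asn24, Asn38 and Asn83 in mature numbering.

1. Clarify half the medium, freeze the rest, and concentrate on a 10 kDa filter. Capture by the tag, or with a polyclonal anti-EPO if untagged, aiming for 20 to 50 µg. Avoid lectins and narrow ion exchange cuts, which select glycoforms, and monoclonals that depend on folding or glycans, which may skew occupancy even far from their epitope. Blot the flow-through to check capture.

2. Denature, reduce with 10 mM DTT and alkylate with 20 mM iodoacetamide. Exchange into 50 mM ammonium bicarbonate, split in two and dry.

3. Redissolve both in labelled water and add PNGase F to one, overnight at 37 °C. The other controls for spontaneous deamidation. Minimise ordinary water from the enzyme stock, and confirm on a gel that EPO drops to about 18 to 21 kDa.

4. By Wednesday, heat-inactivate, dry and redissolve in ordinary buffer, so the protease won't label peptide ends. Digest overnight with Glu-C at 1:20, then desalt on C18. Trypsin alone leaves Asn24 and Asn38 on one peptide.

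5. Inject about 200 ng on a 60 minute gradient with HCD. Search with variable Asn shifts of 2.988 and 0.984 Da, allowing missed cleavages.

6. For each site, divide the labelled peak area by the total for all forms. Count the 0.984 Da form as unoccupied, after correcting for residual ordinary water. Prepare triplicates if you can, plus a commercial CHO EPO, which should be almost fully occupied.

If labelled water won't arrive, use ordinary water and the 0.984 Da shift, corrected against the no-enzyme control. If your medium contains serum, wash the resin thoroughly and check purity on a gel. Send the operator your plan now, as they may have the enzymes.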